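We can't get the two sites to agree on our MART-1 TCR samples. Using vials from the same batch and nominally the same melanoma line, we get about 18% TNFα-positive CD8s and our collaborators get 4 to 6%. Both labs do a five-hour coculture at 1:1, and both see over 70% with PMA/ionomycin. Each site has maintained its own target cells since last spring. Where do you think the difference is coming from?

My bet is that the melanoma cultures have diverged, with theirs losing MART-1 or HLA-A2. PMA/ionomycin bypasses the TCR, so it says nothing about recognition.

Swap targets and run both stocks side by side at each site, with and without 1 µM peptide. Stain for HLA-A2 and intracellular MART-1, and test for mycoplasma. If the low response follows their cells, peptide rescue points to antigen loss, while poor rescue suggests HLA loss or a misidentified line, which STR profiling will catch.

If it follows the site, compare post-thaw rest, target harvesting and brefeldin A timing, and reanalyze each other's files. Monensin alone traps TNFα poorly.

To keep the sites aligned, restart from one shared early-passage bank, match confluence at harvest, and rethaw every six to eight weeks.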